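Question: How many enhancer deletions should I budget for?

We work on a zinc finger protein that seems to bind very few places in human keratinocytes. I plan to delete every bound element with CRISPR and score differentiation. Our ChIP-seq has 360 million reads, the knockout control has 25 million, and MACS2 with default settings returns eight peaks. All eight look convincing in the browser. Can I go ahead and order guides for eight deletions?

Best answer: Hold the order, because those eight may be only about half your elements. Your ChIP is roughly fourteen times deeper than its control. MACS2 scales it down internally, but that can miss sites that a smaller random sample of the same reads would reveal.

Start from the BAM that still contains duplicates. Run `samtools view -b -s 1.08`, then repeat with 2.08 through 5.08, to get five subsets of about 29 million reads. Call each against the knockout at the default q-value. If they consistently find more sites, set your original list aside. This comparison matters because the effect has little documentation across factors or MACS2 versions.

Next, find out whether the cutoff hides anything. Estimate fragment length L by cross-correlation and rerun the subsets with `-p 0.001 --scale-to large --nomodel --extsize L`. Most candidates will be noise. Run irreproducible discovery rate (IDR) analysis on all ten pairs and retain those consistently passing 0.01. If they differ from the default subset calls, vary the depth and look for a stable list.

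Budget for the sites on that list that ChIP-qPCR confirms against the knockout. Browse related genes too, and list any weak extra candidates separately.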